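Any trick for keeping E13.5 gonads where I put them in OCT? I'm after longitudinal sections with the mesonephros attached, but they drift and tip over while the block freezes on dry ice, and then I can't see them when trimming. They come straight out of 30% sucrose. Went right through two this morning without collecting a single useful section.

Pre-embed them in a little agarose or gelatin, so you are positioning a visible block that can't roll. My choice is 7.5% gelatin with 15% sucrose in PBS, which cuts well frozen. Infiltrate the gonads at 37°C for 30 to 60 minutes, then lay them on a thin, preset layer in a mould. Put each on its side, with gonad and mesonephros next to each other in the same plane, and cover with just enough warm gelatin to hold them. Once that sets, top up and chill at 4°C. Cut out a small cube, mount it in OCT with the flat face down, and freeze in isopentane cooled with dry ice to about minus 50°C.

If you'd rather stay with plain OCT, the drift is probably from sucrose carried over with the tissue. Give them 30 minutes in equal parts OCT and 30% sucrose, then 10 minutes in fresh OCT. Under the dissecting scope, lay them on the floor of the mould in barely enough OCT to cover them, and clear any bubbles. Set the mould on a level metal block precooled in dry ice, and top up as soon as the tissue is gripped, before the surface freezes. Three or four side by side will improve your odds.

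To see them, dip the gonads briefly in dilute eosin before embedding. Eosin fluoresces, so for immunofluorescence put a dot of coloured OCT beside the tissue at the same depth instead. Mark the position on the mould too.

They are only a few hundred microns thick and will lie almost at the block face, so ordinary trimming can take the lot. Freeze a thin extra layer of OCT onto that face, square it to the blade, and advance at 10 µm, collecting as soon as the marker appears. Check unstained sections with the condenser lowered, and practise on a spare wild-type pair first.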